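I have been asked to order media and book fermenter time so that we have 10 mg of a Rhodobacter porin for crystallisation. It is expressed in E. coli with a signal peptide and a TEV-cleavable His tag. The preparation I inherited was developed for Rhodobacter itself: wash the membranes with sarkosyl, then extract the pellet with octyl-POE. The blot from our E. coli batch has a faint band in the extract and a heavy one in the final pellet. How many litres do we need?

Scaling from that faint band could build an avoidable loss into the order. Sarkosyl can leave a recombinant porin insoluble in detergents that would extract it from untreated membranes, even when the protocol works in the native host. The heavy pellet band could therefore represent usable protein. Evidence for this is limited, so I need a pilot first.

I will split fresh total membranes, pretreat half with sarkosyl, and extract portions of each half overnight at 4 °C with 5% Elugent or 1% SB3-14. After an hour at 100,000 × g, I will blot equivalent amounts of every supernatant and pellet, including the sarkosyl wash. I must also test cleavage, because SB3-14 can inactivate TEV.

If direct Elugent extraction wins, I will dilute fourfold, bind to nickel, elute, cleave while dialysing out imidazole, and pass over nickel again. Gel filtration into 0.45% C8E4 will finish the cleanup. I will check oligomeric state and unheated versus boiled gel mobility. The volume to order is then 10 mg divided by the folded, cleaved yield per litre, plus a margin.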